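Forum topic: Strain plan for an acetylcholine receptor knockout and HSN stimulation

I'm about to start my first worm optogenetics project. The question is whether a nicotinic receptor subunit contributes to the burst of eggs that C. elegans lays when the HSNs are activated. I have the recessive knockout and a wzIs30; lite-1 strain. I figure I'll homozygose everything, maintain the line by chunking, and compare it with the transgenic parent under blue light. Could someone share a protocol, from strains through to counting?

Best answer: Keep the homozygous lines as fathers, and do the assay on their heterozygous offspring.

With two copies of wzIs30, some worms develop abnormal HSNs and a small percentage are visibly egg-laying defective. With one copy, the HSNs look normal. This comes from looking at worms at the bench, without formal scoring, but it is reason enough to cross. Your parent strain controls for the damage only if the knockout is equally prone to it, and that is an open question. If it is more prone, you could credit the receptor with a signaling role when the HSNs simply developed badly.

1. Build four strains: wzIs30; lite-1, lite-1 alone, and each of those with the homozygous knockout. The knockout has to be in both parents of the mutant cross, or its recessive effect will be hidden. Grow everything at 20°C.
2. For each genotype, mate transgenic males to the matching nontransgenic hermaphrodites.
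3. Dilute 100 mM all-trans retinal in ethanol to 0.4 mM in OP50 culture. Seed 200 μl per 60 mm NGM plate and grow for 24 hours at 25–37°C. Make plates without retinal too.
4. Pick late L4 hermaphrodite progeny showing the transgene's fluorescent marker onto both kinds of plate. Their mothers lack the marker, so these are cross progeny with exactly one copy.
5. After 24 hours, count the eggs laid during 60 seconds of 470 nm light at 3.2 mW/cm². One copy reliably makes retinal-fed controls lay.

The defect might come from excess expression or from a recessive mutation at or near the insertion, and the cross addresses either.

Don't chunk the heterozygotes for next week, because selfing puts homozygotes back into the population. Set up new mutant and control matings for each replicate and compare their marked daughters.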